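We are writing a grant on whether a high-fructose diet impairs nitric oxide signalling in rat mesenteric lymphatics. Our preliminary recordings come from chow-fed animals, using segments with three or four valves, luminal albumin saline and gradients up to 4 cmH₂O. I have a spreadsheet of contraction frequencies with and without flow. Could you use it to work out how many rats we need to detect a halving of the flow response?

Collect new preliminary data in two-valve segments before calculating animal numbers. Healthy long segments seldom show inhibition under your conditions, probably through insufficient shear. Your control response is therefore likely to be near zero, leaving almost nothing for the diet to halve.

Perfuse the short segments with unsupplemented albumin saline, and apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Frequency may fall by roughly half, but the evidence is sparse, so use your own estimate.

Calculate inhibition as 1 − (frequency at 5/1 ÷ baseline frequency), and average within each rat. For 80% power at a two-sided 5% level, you need approximately 16s²/d² rats per group. Here s is the standard deviation between rats and d is half the control inhibition. Allow extra for small samples and failed preparations.

To establish nitric oxide dependence, repeat the steps after 20–30 minutes of 100 µM L-NAME. Long segments usually respond with 1 mM luminal L-arginine, but keep any such group separate. The supplement enhances the pathway you are comparing and often overrides the blocker.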